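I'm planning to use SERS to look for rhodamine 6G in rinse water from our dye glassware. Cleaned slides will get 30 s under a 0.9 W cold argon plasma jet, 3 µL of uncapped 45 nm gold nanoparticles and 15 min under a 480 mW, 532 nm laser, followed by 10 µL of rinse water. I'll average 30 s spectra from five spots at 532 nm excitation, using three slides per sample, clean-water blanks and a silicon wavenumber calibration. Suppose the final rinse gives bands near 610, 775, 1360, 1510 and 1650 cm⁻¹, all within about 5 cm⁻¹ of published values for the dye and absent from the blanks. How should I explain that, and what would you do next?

Those positions fit the ring deformation, C–H bending and xanthene stretching modes of rhodamine 6G, so the question is whether anything in your preparation could supply or imitate them.

I'd first consider the substrate. The plasma cleans the glass and makes it more wettable and adsorptive, uncapped gold readily collects stray organics, and a 480 mW laser could char them. However, carbon gives broad bands near 1350 and 1590 cm⁻¹, which would not reproduce your five, especially 610 and 775. Both treatments finish before the sample arrives, so they cannot bleach it, and any dye picked up from the slides, gold or bench should also appear in the blanks. Bleaching during acquisition would only weaken a real signal.

The collection vessels and pipettes deserve a thought too. Rhodamine sticks to glass and plastic, and resonance at 532 nm makes traces visible, so a reused vial could contribute dye. That is unlikely with fresh consumables and blanks handled the same way. Adsorption onto clean containers would make you underestimate the residue.

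Finally, another rhodamine could share the upper bands. Rhodamine B, however, has its low band nearer 620 cm⁻¹ and a strong band near 1280, which your calibrated spectra should distinguish. Very close relatives matter only if you use them in that glassware.

I'd explain the result as residual rhodamine 6G washing off the glassware into the final rinse. Next, run a known standard on the same substrates to confirm the pattern, and estimate the concentration by fluorescence against standards, since SERS heights depend on hot spots and drying. Then add an ethanol or detergent wash and retest. Include a small ethanol rinse of the cleaned vessel, with its own blank, because water can come off clean while dye remains on the glass. For sensitive work, keep that glassware dedicated to the dye.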